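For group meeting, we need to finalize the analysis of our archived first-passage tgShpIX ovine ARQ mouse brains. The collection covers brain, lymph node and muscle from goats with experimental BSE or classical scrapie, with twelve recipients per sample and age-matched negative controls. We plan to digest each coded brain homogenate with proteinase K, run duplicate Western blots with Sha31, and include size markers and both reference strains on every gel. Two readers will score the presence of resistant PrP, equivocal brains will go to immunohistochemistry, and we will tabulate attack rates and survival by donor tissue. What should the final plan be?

We need a dependable positive or negative call for each mouse, so the first question is whether digestion could erase a true positive. Proteinase K removes normal PrP, but it also trims the resistant form and destroys protease-sensitive disease forms. That would worry us with atypical scrapie, whereas BSE and classical scrapie both leave a robust core. They are trimmed at somewhat different points, which could bias an N-terminal antibody against BSE, but Sha31 binds well within the core and should see both.

Sha31 also recognizes normal PrP, so incomplete digestion could mimic infection, especially in mice overexpressing the transgene. Our age-matched negatives should reveal that, along with any age-related PrP accumulation or endogenous mouse immunoglobulin picked up during detection. The markers and both reference strains let the readers check for the proper shifted three-band pattern on every gel. Leftover inoculum is conceivable at first passage, but a small dose diluted through a whole brain and cleared over months seems unlikely to give a convincing band, and doubtful brains already go to immunohistochemistry.

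Could the tissue comparison mislead us? Muscle and lymph node may carry little infectivity, so some recipients could die before resistant PrP becomes detectable. That limits what a negative means, and zero out of twelve would not establish that a tissue is free of infectivity. It does not undermine a table of first-passage attack rates, particularly with survival shown alongside. Nor do we need a discriminating antibody, since we know which agent each goat received and are scoring transmission.

None of these risks looks large enough to justify using more archived material. We will go ahead as planned, with coded duplicate Sha31 blots, two readers and immunohistochemistry for equivocal brains, then tabulate attack rates and survival by donor tissue for each agent.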